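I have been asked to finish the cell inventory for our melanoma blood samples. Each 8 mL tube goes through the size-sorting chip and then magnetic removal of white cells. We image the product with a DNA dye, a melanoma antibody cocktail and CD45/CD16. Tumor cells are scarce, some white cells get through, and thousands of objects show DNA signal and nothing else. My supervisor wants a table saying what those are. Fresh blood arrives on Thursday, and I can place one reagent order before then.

My first impulse is to call them erythroblasts and order more antibodies. But that presumes each nucleus has a cell around it. A bare nucleus can be big enough to follow nucleated cells through the chip, and it lacks the surface antigens that our beads and antibodies need. Such nuclei could be about half my background, far outnumbering erythroblasts, and extra lineage antibodies would leave them blank.

So the essential purchase is fluorescent concanavalin A, which binds mannose-containing glycans of the nuclear envelope. I will run it alongside DRAQ5, the melanoma cocktail, CD45/CD16, glycophorin A and CD41, and save brightfield images.

The lectin can bind cell surfaces too, so before Thursday I need to titrate it on intact cells and deliberately isolated nuclei and choose a threshold between them. Permeabilizing would expose internal membranes. If we fix, I will stain first and check that the separation survives.

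For scoring, I will remove tumor-marker-positive events, then require exactly one of the four remaining stains. Concanavalin A alone means a bare nucleus, CD45/CD16 a leukocyte, and glycophorin A an erythroblast. A continuous CD41 rim with matching morphology means a megakaryocyte, while CD41 dots are attached platelets and decide nothing. Everything else stays unclassified and could include marker-negative tumor cells.

The table will give each count per milliliter of input blood and as a fraction of all DNA-positive, tumor-marker-negative events. I will check that my scored nuclei lack cytoplasm and put healthy blood through the same steps. The four classes can cover over 90% of background, so if I fall far short, I will revisit staining and thresholds before chasing rare lineages.

The expected proportions rest on little evidence, and our chip or a particular patient may differ. I also cannot say which cells the nuclei came from, or whether our handling released them.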